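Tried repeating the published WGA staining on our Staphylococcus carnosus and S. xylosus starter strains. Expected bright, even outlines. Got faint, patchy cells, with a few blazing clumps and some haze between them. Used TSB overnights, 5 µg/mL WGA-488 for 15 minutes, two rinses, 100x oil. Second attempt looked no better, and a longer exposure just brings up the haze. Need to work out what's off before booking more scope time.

The likeliest problem is the overnight cultures. Stationary staphylococci carry clumps, wall debris and sometimes the GlcNAc-rich polysaccharide PNAG. These bind WGA, which could give you blazing aggregates and haze while leaving little lectin for single cells.

Dilute 1:100 into fresh medium and harvest at OD600 0.4 to 0.6. Wash twice in PBS before staining, pipette vigorously, let large clumps settle for a few minutes, and take the upper suspension.

Next most likely is too little active lectin, or an aggregated stock. Spin the stock at about 12,000 g for five minutes and use the supernatant. Try 5, 10 and 25 µg/mL on 100 µL of cells at OD 0.5 for 15 minutes in the dark. Stain and wash in tubes, then mount on 1% agarose pads in PBS. This also limits background from TSB carryover and lectin stuck to glass.

The third possibility is the strains themselves. Teichoic acid sugars and surface polymers vary, so published staining may not transfer to your starters. Include the paper's strain or a known WGA-positive staphylococcus if you can.

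Before booking, compare washed overnight and exponential cells on any basic fluorescence microscope, alongside unstained cells and a drop of unspun dye at working strength. Improvement in young cells implicates the cultures. Bright specks in dye alone mean aggregates, while haze without dye means medium or mount autofluorescence. If the positive control is also faint, replace the WGA. If only your strains stay faint, the difference is probably biological.

In that case, if you just need outlines, use a membrane dye such as FM 4-64, or fluorescent vancomycin mixed equally with unlabelled vancomycin at about 1 µg/mL, expecting brighter septa.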